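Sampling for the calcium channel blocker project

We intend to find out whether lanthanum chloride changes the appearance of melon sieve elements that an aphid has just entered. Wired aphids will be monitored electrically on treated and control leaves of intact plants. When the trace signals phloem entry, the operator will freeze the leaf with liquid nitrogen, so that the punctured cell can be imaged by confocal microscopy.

The punctured cell is identified by the stylets left in it, and pouring onto the insect risks losing them.

1. Fix leaf and wire to one holder, so that they move together.
2. Rotate it before freezing, so that the aphid hangs below.
3. Pour onto the upward face, because freezing from the side away from the aphid reportedly retains stylets more often.
4. Allow for failures, since the reported yield is still just one in two or three. Schedule at least two to three freezes per required image in each treatment, and add more for dissection losses.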